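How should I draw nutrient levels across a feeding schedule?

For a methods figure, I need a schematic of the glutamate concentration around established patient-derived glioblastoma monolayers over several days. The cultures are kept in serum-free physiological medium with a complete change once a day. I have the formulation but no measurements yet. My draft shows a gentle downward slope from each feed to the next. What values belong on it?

Draw a narrow spike at each feed with a long flat stretch after it. Start at about 100 µM, pass through roughly 30 to 60 µM at 1 hour, and stay near zero from hour 3 until the next change. Explain in the legend that the curve is assumed, the 1-hour point is interpolated, and near zero means the assay's floor.

The supply is small, and these cells can have very effective glutamate transporters, much as astrocytes do. Your gentle slope would show glutamate as available during some 21 hours when it is probably almost absent.

Reports are inconsistent, and density and volume matter, so test the sketch before publishing it. Assay medium from wells with and without cells at 0, 0.5, 1, 2, 3, 6 and 24 hours. Fit the initial straight decline after correcting for the cell-free wells, then divide the starting concentration by that hourly fall to locate the end of the spike. An empty next-day sample alone would reveal how much you fed them, but not how quickly it went.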